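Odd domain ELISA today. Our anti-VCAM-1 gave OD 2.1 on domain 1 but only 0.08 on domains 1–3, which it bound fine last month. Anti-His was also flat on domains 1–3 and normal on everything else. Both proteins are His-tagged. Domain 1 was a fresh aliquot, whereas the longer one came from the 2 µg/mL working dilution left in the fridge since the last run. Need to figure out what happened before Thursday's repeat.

The stored domains 1–3 dilution has most likely gone off. At 2 µg/mL without carrier, much of the protein can adsorb to the tube over a month, and degradation or microbial growth can take the rest. Since anti-His was flat too, there was probably almost no antigen on those wells, while the domain 1 signal shows that your antibody and detection work.

Discard that dilution after testing it, and coat from a fresh stock aliquot, diluted just before use to 2 µg/mL in your usual coating buffer, overnight at 4 °C. If you have time before Thursday, run a strip with fresh domains 1–3, the old dilution, domain 1 and uncoated wells, probing each with both antibodies. Otherwise, include those on Thursday's plate.

If only the fresh dilution works, storage was the cause. If both work, today's wells were probably missed or miscoated. If neither works, check the stock by A280 and run about 1 µg on SDS-PAGE to look for loss or clipping, then switch to another lot or prep if needed.

For future runs, keep concentrated single-use aliquots at −80 °C in low-binding tubes. Don't add BSA or Tween to protect the coating dilution, because both interfere with coating. Record today's domains 1–3 result as a failed antigen control, with no bearing on the epitope.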